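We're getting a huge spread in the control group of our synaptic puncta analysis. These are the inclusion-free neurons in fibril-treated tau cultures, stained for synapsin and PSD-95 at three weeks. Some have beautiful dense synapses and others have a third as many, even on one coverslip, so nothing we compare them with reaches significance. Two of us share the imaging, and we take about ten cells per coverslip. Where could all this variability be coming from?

Most likely it comes from which neurons and dendrites you sample. Threefold differences on one coverslip are quite plausible, because cell type, local density and distance from the soma all affect synapse counts. Choose pyramidal-looking cells in similarly dense areas using MAP2, blind to the puncta, and count colocalised puncta per length on two or three secondary dendrites at a fixed distance.

Next, check for differences between the two of you. Plot the existing values by operator, session and coverslip position, then both image and analyse the same ten cells. If you disagree, standardise laser settings, z-stacks and thresholding. If both markers and MAP2 fade together in patches, suspect uneven staining or drying.

Your controls may also be affected by tau. Inclusion-free neurons were still exposed to fibrils and receive input from neurons with inclusions. Compare them with vehicle-treated sister coverslips. A similar spread there points to sampling or technique, while a tighter, higher distribution suggests a real treatment effect. Use vehicle as your baseline and keep inclusion-free cells as a separate group.

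In P301S transgenic neurons, such cells can also carry diffuse or punctate phospho-tau that detergent extraction hides. This varies between systems, so check with AT8 on seeded and vehicle coverslips fixed before permeabilising. If seeding raises the signal, score inclusion-free cells above the vehicle range separately. If both are bright, as can happen with viral tau, keep your current groups.

For the next round, image each inclusion-bearing neuron with a nearby inclusion-free one, and split every condition between you. Aim for at least three or four independent preparations, analysed with a mixed model or preparation means, since extra preparations help more than extra cells. Don't discard the sparse neurons as outliers.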